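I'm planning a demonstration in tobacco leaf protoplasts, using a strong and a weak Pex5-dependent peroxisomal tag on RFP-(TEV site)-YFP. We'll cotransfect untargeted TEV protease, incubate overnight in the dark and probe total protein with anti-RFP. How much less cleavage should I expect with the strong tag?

Expecting less assumes that the destination is a refuge. A transport system that carries folded cargo can also carry whatever is bound to it, including an enzyme about to cut it, so faster transport needn't spare more molecules.

In budding yeast, TEV protease probably enters peroxisomes as such a passenger, and blots can miss an approximately tenfold difference in import before cleavage. Plant peroxisomes also accept complexes. I can't predict a size for tobacco, but I suspect your lanes will look more alike than the tags deserve.

To find out, image some of each sample before extraction. Early cleavage leaves untagged RFP in the cytosol, whereas cleavage after entry leaves it punctate. Hold the reporter constant, try protease doses from none through a hundredfold range, and pick one where both pools are measurable. Compare background-subtracted RFP brightness in YFP-marked peroxisomes with that in the cytosol, avoiding vacuoles and chloroplasts. If the ratios differ while the bands match, rank the tags by the images.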